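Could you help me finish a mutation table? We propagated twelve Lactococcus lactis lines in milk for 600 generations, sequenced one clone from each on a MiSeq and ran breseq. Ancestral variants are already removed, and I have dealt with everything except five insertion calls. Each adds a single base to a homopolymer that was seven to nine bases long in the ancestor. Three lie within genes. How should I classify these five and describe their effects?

All five calls lengthen an existing homopolymer by one base, which is the familiar signature of replication slippage. You can count them as small insertions.

Lactococcus does carry active insertion sequences, and breseq sometimes reports a new copy only as its duplicated target. That possibility arises when a stretch of target-site length, such as eight bases, goes from one copy to two. Your calls do not have that form, so they need no reclassification or special PCR.

I would proceed as follows.

1. Apply your normal coverage and quality filters, using reads that cross the whole run.
2. Record each call as one +1 bp event, with its position and ancestral run length.
3. Mark the three coding changes as frameshifts. Translate each to the next stop and report how much of the protein is altered or lost.
4. Label the other two as intergenic, noting any overlap with known promoters.

Together they contribute five events and five added bases to your totals.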